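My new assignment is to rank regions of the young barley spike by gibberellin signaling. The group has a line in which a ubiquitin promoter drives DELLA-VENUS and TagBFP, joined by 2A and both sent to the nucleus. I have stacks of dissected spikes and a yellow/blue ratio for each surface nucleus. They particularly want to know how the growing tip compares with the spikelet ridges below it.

Sorting the raw ratios would assume that only gibberellin makes them vary. That assumption fails in Arabidopsis, where pRPS5a-driven VENUS-2A-TagBFP lacking any degron has a reduced ratio at the inflorescence meristem center. Sensors built on it can therefore exaggerate stem-cell signaling. The cause is unknown, and my species and promoter differ, so I can neither borrow that baseline nor presume mine is flat.

My first request will be for our own construct with the degron deleted. I'll confirm that it is expressed in the spikes I actually use, and image both lines at the same stage and settings. After scaling each control spike to its flank median, I'll average matching positions.

Wherever that map is level, I can read the sensor directly. Elsewhere I can divide by it, although that is an untested correction which presumes the same proportional distortion in both lines.

The tip ranks higher only if the sensor's mean tip/ridge ratio, divided by the control's, stays below one when I bootstrap plants. I'll also check that added gibberellin lowers the sensor ratio and spares the control.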